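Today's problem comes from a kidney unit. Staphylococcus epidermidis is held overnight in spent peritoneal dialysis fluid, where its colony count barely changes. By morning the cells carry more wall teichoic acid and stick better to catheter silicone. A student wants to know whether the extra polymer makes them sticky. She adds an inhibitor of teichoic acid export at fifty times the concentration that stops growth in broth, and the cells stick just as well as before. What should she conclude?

She cannot conclude anything about teichoic acid yet, because she does not know that she stopped it accumulating. Her dose describes dividing cells in broth. In nondividing Staphylococcus aureus in serum, the export inhibitor targocil can leave the polymer elevated even at 128 µg/ml, whereas inhibitors of the first enzyme, TarO, can prevent the rise. Nobody knows why, and you could not predict it from a pathway diagram.

So have her compare steps and measure the product. She should prepare an exponential broth culture, cells in fluid alone, and cells in fluid with each inhibitor separately, all using one batch of fluid. Alongside her export inhibitor, she should try tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml, present throughout. She needs both because tunicamycin can also inhibit peptidoglycan synthesis.

Next, she plates the cultures to confirm that the doses are sublethal. Turbidity will not reveal drug activity in cells that were not growing anyway.

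Now comes the deciding measurement. She extracts teichoic acid from equal numbers of cells, runs a native polyacrylamide gel, quantifies the alcian blue stain, and assays D-alanine enzymatically in the same extracts. For each readout that rises in fluid, she calculates (inhibitor − broth)/(fluid − broth). Near zero means that the rise was blocked, and near one means that it carried on. If much remains, she changes the dose or the drug.

Only then does she test adhesion, with every group in the same fluid. She also measures peptidoglycan, by dry weight for instance, since another part of the wall could explain the effect. Remember that a good block tests the added teichoic acid only, because the original polymer is still there.

The evidence behind those starting doses is narrow and comes from one strain background of another species. Early-step inhibitors need not always win, so her own gels must decide.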